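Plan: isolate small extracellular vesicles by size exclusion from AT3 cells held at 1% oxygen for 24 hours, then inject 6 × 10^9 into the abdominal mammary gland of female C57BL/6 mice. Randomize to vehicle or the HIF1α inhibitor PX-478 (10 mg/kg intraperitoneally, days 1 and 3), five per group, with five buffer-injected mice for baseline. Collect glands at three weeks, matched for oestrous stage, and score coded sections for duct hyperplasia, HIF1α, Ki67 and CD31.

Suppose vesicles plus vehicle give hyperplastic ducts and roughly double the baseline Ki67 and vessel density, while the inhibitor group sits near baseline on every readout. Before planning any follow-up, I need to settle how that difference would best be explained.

The vesicle groups differ only in drug treatment, and randomization, stage matching and coded scoring make cycle effects or observer bias unlikely. With no inhibitor-only group, could PX-478 simply have sickened the mice or suppressed normal gland growth, cancelling out an intact vesicle response?

That would require suppression strong enough to halve Ki67 and vessel density about 18 days after the last dose. Two doses of 10 mg/kg are a modest exposure, the drug will be long gone, and the mice will have had roughly three or four oestrous cycles to recover from any brief illness. Ki67 reports proliferation around the time of collection, and established mammary vessels are largely quiescent, so briefly pausing normal growth would not halve either measure. The near-normal duct structure also suggests that hyperplasia never became established.

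The best explanation is that the vesicles initiate lasting epithelial proliferation and angiogenesis through an early HIF1α-dependent step, and that PX-478 blocks that step, leaving the glands near baseline at three weeks.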